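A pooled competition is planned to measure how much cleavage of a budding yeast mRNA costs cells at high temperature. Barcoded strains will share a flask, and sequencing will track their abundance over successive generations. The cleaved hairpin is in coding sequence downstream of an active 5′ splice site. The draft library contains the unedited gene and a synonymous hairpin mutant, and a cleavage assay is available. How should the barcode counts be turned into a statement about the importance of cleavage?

Start with what the counts measure. The slope of the log ratio of mutant to control reads, plotted against generations, gives the mutant's fitness advantage. That advantage includes the benefit of losing cleavage and every other consequence of the edit. It measures cleavage alone only if those other consequences are negligible.

An unchanged protein and a missing cleavage product cannot establish this, because new bases can form a new RNA processing signal. In budding yeast BDF2, a synonymous hairpin edit leaves no detectable Rnt1p product but creates a 3′ splice site that the cell uses. It rescues cells lacking BDF1 in 0.6 M NaCl less than an in-frame deletion of four codons at the hairpin tip.

Why does it rescue less? Probably the new site sends extra transcripts into spliceosome-mediated decay. Disabling the upstream 5′ splice site roughly closes the gap, but also removes native splicing, which could close it independently. The deletion might also change protein stability or activity. Your decision does not depend on settling this, since either explanation makes it unsafe to rely on one allele.

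The behaviour is known for BDF2 and is not established for your gene, so test it with a second way of removing the hairpin.

1. Inspect the synonymous edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract.
2. Add a barcoded small in-frame hairpin deletion to the library, and assay cleavage in both mutants.
3. Compete them at a temperature where rescue is clear but not saturated, since a ceiling would hide differences.
4. Subtract one slope from the other. The shared benefit of losing cleavage cancels, so a gap flags an allele-specific effect without identifying the responsible allele.
5. To find new junctions, run RT-PCR from upstream of the 5′ splice site to beyond the edit, and sequence the products.

When the slopes agree, report the synonymous estimate. When the substitution lags, report both and keep cleavage under consideration as a substantial cost.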